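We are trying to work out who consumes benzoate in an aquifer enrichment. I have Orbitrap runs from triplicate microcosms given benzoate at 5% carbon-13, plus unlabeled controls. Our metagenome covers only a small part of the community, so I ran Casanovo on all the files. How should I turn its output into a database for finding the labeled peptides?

Most people would first load every prediction and let decoy statistics sort them out. However, faulty predictions that share a real peptide's mass can capture its spectra while looking statistically sound, and throwing them out afterward cannot retrieve what they displaced. Instead, pool your runs, drop everything scoring 0.99 or below, and only then search. Clearing away competitors can add more correct labeled peptides than you forfeit. Treat that lightly tested threshold as provisional: redo the search at others, and favor the one maximizing labeled peptides that replicate and match believable aquifer organisms.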